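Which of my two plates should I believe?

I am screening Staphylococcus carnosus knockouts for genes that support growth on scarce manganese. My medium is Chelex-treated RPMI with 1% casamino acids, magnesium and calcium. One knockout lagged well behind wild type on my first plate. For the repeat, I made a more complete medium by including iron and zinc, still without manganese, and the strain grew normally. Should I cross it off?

Best answer: Results like these can arise when a supplement relieves the very shortage being studied. Iron at only 1 µM can rescue a mutant that struggles on low manganese, so your more complete recipe may have erased a real hit. That behavior is established for one gene in one species, and you changed zinc too, so separate the possibilities.

Go back to your first medium, with 1 mM MgCl₂ and 100 µM CaCl₂ as the only added metals. Use it for the overnight culture as well. Dilute 1:100 into five treatments: nothing extra, manganese, iron, zinc, and the three combined, each at 1 µM.

While cultures are still growing, calculate R as blank-corrected knockout OD over wild-type OD. If R is below one without supplements and approaches one with manganese, keep the strain, whatever iron does.

You still need independent proof that manganese is responsible. Look for a defect with calprotectin that disappears with its variant unable to bind manganese. Also rescreen any strains you cleared using the second recipe.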